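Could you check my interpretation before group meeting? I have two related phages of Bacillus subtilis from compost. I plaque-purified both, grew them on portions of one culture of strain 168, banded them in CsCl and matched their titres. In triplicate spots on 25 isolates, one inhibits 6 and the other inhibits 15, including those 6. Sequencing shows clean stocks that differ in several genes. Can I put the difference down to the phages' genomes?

A spot-test range reflects both the phage and the strain that last produced it. Stocks made on different strains can differ severalfold, even covering roughly a tenth versus seven tenths of a panel, despite identical genomes, CsCl banding and matching restriction-modification annotations in the producers. Both of yours came from one culture of strain 168, so that explanation does not apply. You can attribute the difference to phage genotype, with no additional propagation host needed.

Present the ranges as 24% and 60%, and show clear and turbid zones separately. For overlap, use Dice similarity, which is twice the shared count divided by the sum of the two counts. Yours is 12/21, or 0.57. Matched titres and purification already deal with dose and soluble inhibitors.

Name the producing strain in the legend, and treat the differing genes as candidates, since these data do not identify which is responsible. Describe the result as inhibition. To claim productive infection of the nine extra isolates, plate dilutions on them and look for individual plaques.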